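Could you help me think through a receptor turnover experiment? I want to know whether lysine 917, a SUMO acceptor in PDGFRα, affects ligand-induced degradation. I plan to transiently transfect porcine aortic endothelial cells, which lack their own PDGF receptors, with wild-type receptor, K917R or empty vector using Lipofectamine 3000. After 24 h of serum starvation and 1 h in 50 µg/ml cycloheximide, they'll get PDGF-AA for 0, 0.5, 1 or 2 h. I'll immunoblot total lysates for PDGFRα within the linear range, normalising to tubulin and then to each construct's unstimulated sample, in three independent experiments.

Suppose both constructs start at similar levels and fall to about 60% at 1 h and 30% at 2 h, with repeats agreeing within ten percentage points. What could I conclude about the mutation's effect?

A cycloheximide chase is most straightforward in cells that uniformly express a receptor at native levels. It relies on the blot signal coming from the receptor of interest, and on that receptor being accessible to ligand and to degradation machinery with spare capacity. Transient transfection gives you a patchy population, so it is worth checking those assumptions.

You might transfect only a minority of the cells. That would mask a difference if the rest contributed their own PDGFRα, but these cells have none, as your empty vector lane should confirm. Untransfected cells add only tubulin, and normalising to each construct's unstimulated sample cancels that dilution. Low efficiency would weaken the bands without pulling the curves together, and you are measuring within the linear range.

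Overexpression could instead saturate sorting or strand receptor in the endoplasmic reticulum, making both constructs look stable. This would need to affect much of the receptor, yet 70% disappears within two hours from similar starting levels. A dominant inaccessible pool or badly overloaded pathway is therefore unlikely.

Finally, some loss during the chase will be ligand-independent. To hide a substantial defect, basal turnover would have to account for most of the decline, or speed up in the mutant by just the compensating amount. A half-life of a little over an hour fits ligand-driven downregulation much better, and similar starting levels give no hint of an unstable mutant. A two-hour cycloheximide-only lane would quantify this contribution.

You could reasonably conclude that K917R has no appreciable effect on the rate or extent of PDGF-AA-induced receptor degradation over two hours in these cells, so lysine 917 is not required for it. Differences of around ten percentage points or less could have escaped detection. The conclusion concerns this residue, and leaves open a role for SUMO at other sites or in other aspects of receptor behaviour.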